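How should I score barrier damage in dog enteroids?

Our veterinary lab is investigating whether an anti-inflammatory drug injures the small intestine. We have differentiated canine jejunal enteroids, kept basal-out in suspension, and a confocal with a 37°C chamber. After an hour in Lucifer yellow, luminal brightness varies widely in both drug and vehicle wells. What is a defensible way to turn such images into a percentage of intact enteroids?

Most people would set a brightness cutoff and call everything above it leaky. That can invert the result. Differentiated, basal-out human jejunal enteroids can transport Lucifer yellow into the lumen, where tight junctions keep it. The apical pump BCRP is the probable cause. The evidence is narrow and results differ among labs, so establish whether your dog cultures do this too.

1. Verify orientation with actin or ZO-1 staining. Record small, round, thin-walled enteroids separately, since their barriers may be immature.
2. Give untreated enteroids 100 µM dye at 37°C. Look for lumens becoming brighter than the bath, and find the plateau time, beginning with 30 minutes. If they accumulate dye, preload all groups for that long.
3. Image about 40 per group repeatedly for 90 minutes in medium containing calcium and dye.
4. For each, compute R = luminal intensity / adjacent bath intensity. Then compute retention = R(t)/R(0), counting from the end of loading. A sealed lumen should remain roughly steady.
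5. Add more than enough EDTA to bind the medium's divalent cations, wait 30 minutes, and image again. A sharp fall, with R approaching one, confirms that junctions were holding the dye in.
6. Choose a retention cutoff separating untreated from EDTA-treated enteroids. Report the percentage that load, retain and release. List those that never load as ambiguous, because weak transport and leakage look alike.
7. In a parallel well, wash away the bath dye and follow background-subtracted luminal intensity relative to its starting value. This exposes leaks that continued pumping might offset.
8. Load another well with the BCRP inhibitor Ko143 present to probe the mechanism, particularly as your drug might affect transport.

If your cultures prove to have little transporter activity, ordinary exclusion scoring may work. Exclusion of 4-kDa dextran is another option, though it can overlook small defects.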